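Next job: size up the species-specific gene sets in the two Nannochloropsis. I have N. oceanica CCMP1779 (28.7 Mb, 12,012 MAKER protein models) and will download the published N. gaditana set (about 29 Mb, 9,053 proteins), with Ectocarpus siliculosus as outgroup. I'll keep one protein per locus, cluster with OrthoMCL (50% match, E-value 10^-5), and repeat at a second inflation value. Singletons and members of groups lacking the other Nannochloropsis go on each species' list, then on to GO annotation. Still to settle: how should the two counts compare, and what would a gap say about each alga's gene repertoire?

Your genomes are almost the same size, yet one protein list is longer by 2,959, about a third. That could be biology, but for two congeners annotated separately, differences in transcript evidence, gene-calling thresholds, split models and assembly completeness are likelier to explain much of it.

OrthoMCL sees only the proteins you supply. A gene present in both algae but uncalled in N. gaditana will land on the N. oceanica list, and fragments can fail the 50% match rule. If just 1,500 shared genes were missed, that alone would account for half the difference in totals. Changing inflation or adding Ectocarpus cannot recover them.

Expect N. oceanica to have the much longer list, perhaps by roughly two to three thousand, depending on how many extra models are paralogues in shared groups. That gap would not establish a richer repertoire, and GO analysis would inherit the bias. Before interpreting it, search each list against the other genome with TBLASTN and a splice-aware protein aligner, checking synteny and assembly gaps. Separate the candidates into present but unannotated, annotated but unclustered, and undetected, and ideally reannotate both genomes with one pipeline. Take only undetected genes with transcript or homology support forward as putatively species-specific.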